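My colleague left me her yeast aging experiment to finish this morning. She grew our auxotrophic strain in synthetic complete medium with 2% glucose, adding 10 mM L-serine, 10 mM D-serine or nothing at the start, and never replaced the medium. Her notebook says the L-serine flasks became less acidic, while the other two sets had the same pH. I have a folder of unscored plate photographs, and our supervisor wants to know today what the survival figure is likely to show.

My first thought is that matching pH should mean matching survival, especially as D-serine cannot stand in for L-serine in metabolism. But that only disposes of two mechanisms. At 10 mM, D-serine can lengthen life with neither of them operating. I will tell our supervisor to expect L longest, D in the middle and untreated shortest. I won't promise a number of days, and I will mention that the pattern is established only narrowly, in one strain and medium.

Scoring the photographs comes next. I need a mean lifespan for each flask and confidence intervals on three differences. D minus untreated tells me whether the control did something. L minus untreated is the full benefit and belongs in the headline. L minus D tells me how much better the natural isomer is, and would undersell the supplement if I quoted it alone.

One concentration cannot finish the job. I will set up both forms at 5, 10, 20 and 30 mM with fresh untreated flasks. I expect D to be ineffective at the bottom and to level off from 10 mM, while L goes on improving. Osmolarity-matched flasks will help me judge whether added solute matters.

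For the mechanism paragraph, I should confirm that D fails to rescue a serine-requiring mutant in dropout medium, remembering that the cells might still degrade it or respond to it otherwise. I will repeat her pH readings and assay acetic acid directly, because a higher pH need not mean less of it.

Last come the shm1, shm2, mtd1 and fsf1 deletions. Her 10 mM is an awkward starting point, since losing FSF1 only weakens the benefit there. I will start where only L helps and work upward. Some deletions live longer anyway, so each gets its own unsupplemented comparison, along with glucose restriction to check that it has room to improve.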